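A suppressed process can behave very differently from an absent one, because the surviving fraction still acts. In yeast, securin both readies and restrains the enzyme that separates chromosomes. Deleting securin delays separation, while destroying most of it can bring separation forward, probably because enough remains to ready the enzyme without holding it back. Equating the two treatments gets the interpretation backwards.

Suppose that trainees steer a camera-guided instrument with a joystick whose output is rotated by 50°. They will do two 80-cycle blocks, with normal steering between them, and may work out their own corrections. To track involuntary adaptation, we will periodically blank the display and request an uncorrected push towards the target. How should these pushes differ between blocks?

| Yeast | Joystick task |
|---|---|
| Induced destruction | Request to stop correcting |
| Surviving securin | Lingering deliberate aim |
| Enzyme wrongly assumed weaker | Adaptation wrongly judged stronger |

The match is one of logic, and the direction comes from knowing that people retrieve a strategy faster than they discover it. In reaching tasks, interleaved probes probably retain part of this extra early aiming, and can show savings when implicit adaptation is flat or falling. Suspect, then, that the pushes will deviate more early in block two, even without any involuntary improvement.

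Test this with the nearest equivalent of deletion, a version in which aiming is useless. Make the displayed movement run 15° off target regardless of joystick direction, explain this, and ask for straight pushes throughout. Add ten no-feedback cycles after each block. A gain due to strategy should vanish. Since normal feedback dampens subsequent adaptation in reaching, assess any second-block decline against new trainees given the same amount of normal steering.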